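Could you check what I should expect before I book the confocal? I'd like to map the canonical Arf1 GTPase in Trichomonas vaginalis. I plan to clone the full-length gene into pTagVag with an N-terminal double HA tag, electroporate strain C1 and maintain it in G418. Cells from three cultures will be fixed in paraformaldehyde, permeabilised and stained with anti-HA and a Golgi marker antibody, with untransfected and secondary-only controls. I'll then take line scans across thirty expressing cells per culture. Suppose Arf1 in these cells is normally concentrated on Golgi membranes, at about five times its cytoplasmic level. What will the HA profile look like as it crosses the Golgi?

Epitope tagging works best on proteins whose tagged end plays no part in targeting. Rab GTPases tolerate an N-terminal tag, for example, because their lipid anchors are at the C-terminus. The question is whether Arf1 also has an N-terminus to spare.

Canonical Arf1 depends on that end for membrane binding. Its initiator methionine is removed, and N-myristoyltransferase attaches myristate to the exposed glycine at position 2. On GTP loading, the myristate and the adjacent amphipathic helix insert into the membrane. A double HA tag placed in front makes that glycine internal, so it cannot be myristoylated. The helix and protein partners might retain some weak affinity, but preserving fivefold enrichment would require them to replace the anchor almost entirely, which is unlikely, particularly with native Arf1 competing for the same sites.

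The tag could conceivably redirect the protein to another organelle, but HA contains no recognised sorting signal, so simple loss of membrane binding is much more likely. The planned controls would not expose this failure. Untransfected and secondary-only samples would be clean, and the Golgi marker would look normal, because the antibody would be faithfully reporting a mislocalised protein.

The HA profile should therefore be essentially flat as it crosses the Golgi marker peak, with a Golgi-to-cytoplasm ratio of roughly one instead of five. There may be a slight dip where packed membranes exclude cytosol, and some nuclear signal from this small soluble protein. Before booking the confocal, rebuild the construct with the native Met-Gly start intact and HA at the C-terminus after a short linker, and favour cells with modest expression. That version should give a Golgi peak, although tagging and overexpression may alter its height. A matching G2A mutant, expected to be diffuse, would confirm that the peak depends on myristoylation.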